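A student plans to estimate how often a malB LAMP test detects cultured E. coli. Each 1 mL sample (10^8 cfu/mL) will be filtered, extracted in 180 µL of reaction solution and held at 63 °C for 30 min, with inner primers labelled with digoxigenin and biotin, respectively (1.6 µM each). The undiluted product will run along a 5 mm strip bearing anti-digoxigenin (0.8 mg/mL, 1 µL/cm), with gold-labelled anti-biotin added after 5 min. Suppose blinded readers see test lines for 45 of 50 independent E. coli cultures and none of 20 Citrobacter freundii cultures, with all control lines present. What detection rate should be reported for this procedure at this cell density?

The main concern is whether labelled primer overwhelms the test line. A 5 mm strip receives 0.5 µL of antibody, or 0.4 µg, giving at most roughly 5 pmol of binding sites. Each 25 µL of product carries 40 pmol of digoxigenin, and the full 180 µL carries about 290 pmol. Unused primer can therefore compete with doubly labelled amplicon and weaken the line. However, 10^8 cells provide abundant template even with 1% recovery, so a successful reaction should incorporate much of the primer. A visible line also needs only a small fraction of the sites to hold gold. Free biotin primer could similarly occupy the conjugate, although the 5 min delay lets much of it move ahead.

Such competition might contribute to the five misses, as might poor lysis or primer mismatches. None would bias the estimate, because the quantity sought is how often this exact procedure gives a line, including its failures.

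Labelled primer dimers could instead inflate the count by producing lines without target. To account for much of a 90% rate, they would have to appear frequently, yet none of the 20 Citrobacter cultures gave a line.

The student should report a detection rate of 90% (45 of 50; exact 95% confidence interval roughly 78–97%) for cultured E. coli at 10^8 cfu/mL under this procedure. The C. freundii result should be given separately as 0 of 20 positive. The figure applies to this density and to undiluted product.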